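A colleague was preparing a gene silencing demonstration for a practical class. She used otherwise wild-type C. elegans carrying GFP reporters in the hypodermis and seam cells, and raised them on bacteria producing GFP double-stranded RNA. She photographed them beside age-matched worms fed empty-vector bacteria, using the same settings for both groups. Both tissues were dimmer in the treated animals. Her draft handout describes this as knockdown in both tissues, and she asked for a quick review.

Keep the interpretation as written. Knockdown in both tissues is the ordinary expectation here, and her matched controls support it.

That expectation can mislead when the RNA is made inside one tissue. An intron-spaced hairpin driven by dpy-7syn1 can strongly silence hypodermal GFP while leaving the adjoining seam bright, even with systemic RNAi intact. That variant is chosen because native dpy-7 is weakly active in dividing seam cells. Evidence for such confinement is thin, and labs have had mixed results with spread, so anyone using a tissue driver should check reporters in both tissues.

Her worms, however, ate the RNA. It enters through the gut and is distributed to most non-neuronal tissues, with no tissue-specific promoter deciding where it appears. She also makes no claim about where a gene acts, so she needs neither a new construct nor a transport mutant.

The class can proceed as usual. Have students set each tissue's exposure on empty-vector animals, retain it for treated animals, and record each signal as absent, reduced or unchanged.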